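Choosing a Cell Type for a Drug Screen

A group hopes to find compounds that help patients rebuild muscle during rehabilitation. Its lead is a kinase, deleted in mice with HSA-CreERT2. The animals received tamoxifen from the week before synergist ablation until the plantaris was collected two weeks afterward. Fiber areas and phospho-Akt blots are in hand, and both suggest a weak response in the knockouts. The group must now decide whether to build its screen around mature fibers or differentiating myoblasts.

These data cannot settle the choice. HSA-CreERT2 is reliably fiber-specific only while satellite cells rest. Tamoxifen during overload appears to reach their differentiating progeny too, probably before fusion, and defective fusion alone can weaken growth and Akt signaling.

First repeat the experiment with five daily doses ending two weeks before surgery and none afterward. Verify deletion in unoperated muscle, and measure expression restored by fusion using in situ hybridization. A persistent defect favors screening fibers, whereas normal growth with substantial re-expression is inconclusive. Because laboratories report mixed results, test sorted differentiating progenitors for recombination around days 3–7.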